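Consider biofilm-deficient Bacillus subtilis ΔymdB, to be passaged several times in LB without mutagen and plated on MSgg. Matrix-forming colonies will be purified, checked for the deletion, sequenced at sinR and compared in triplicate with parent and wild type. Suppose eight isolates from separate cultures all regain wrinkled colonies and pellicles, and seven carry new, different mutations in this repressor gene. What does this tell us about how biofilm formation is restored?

Biofilm formation is restored mainly by losing or weakening SinR repression, which bypasses the need for YmdB.

SinR represses the epsA–O and tapA–sipW–tasA operons, which supply the matrix polysaccharide and protein fibres. Without YmdB, cells remain in the state in which these operons are off. A mutation that impairs SinR releases them, bringing back wrinkles and pellicles. Because the deletion is still present, these isolates are suppressors, and the matrix machinery evidently works without YmdB.

Could mutations elsewhere, picked up during passage, be the real cause? The sinR changes would then have to be bystanders in seven separate cultures. Without mutagen, B. subtilis acquires very roughly one mutation per genome per thousand generations, so several passages leave most lineages with no unselected change. Moreover, sinR occupies only about 340 bases of a 4.2 million base genome. Seven different hits in that small target cannot reasonably be coincidence, nor can they descend from a single mutant in the starting stock. An occasional extra mutation would not explain this convergence on the very repressor of the matrix genes, so the conclusion stands.

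The eighth isolate presumably reaches the same state through a change outside the sequenced region, perhaps affecting sinR expression or its antagonists SinI and SlrR. Overall, the result indicates that the ΔymdB defect depends on functional SinR, and that mutating this repressor is the predominant escape route under these conditions.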